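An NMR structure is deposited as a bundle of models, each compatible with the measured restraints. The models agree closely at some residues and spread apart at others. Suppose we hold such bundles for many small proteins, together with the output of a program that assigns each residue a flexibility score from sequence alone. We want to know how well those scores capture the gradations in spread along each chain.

Spread includes rigid-body displacement, so first superpose the models in sliding ten-residue windows and average each residue's RMSD over the windows containing it.

Write that local value as y = m(s) + e, where m(s) is the mean for the residue's secondary structure class and e is the remainder. For a prediction x, it follows that cov(x, y) = cov(x, m) + cov(x, e). Because loops usually have the largest mean, recognizing them makes the first term positive even when the second is zero. Controlling for disorder does not remove this, since ordered regions contain loops too.

The score to beat is therefore whatever class recognition earns alone. Assign helix = 1, strand = 2 and coil = 3, predicting the classes from sequence so that both contestants have equal information. For each protein, calculate d = ρ(x, y) − ρ(rule, y), using Spearman correlations with averaged tied ranks. Require a positive median d and a significant Wilcoxon signed-rank test.

Finally, y also reflects sparse restraints, so perfect agreement is unrealistic. Score a structure-based simulator such as CABSflex identically for an upper reference, expecting roughly 0.7.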